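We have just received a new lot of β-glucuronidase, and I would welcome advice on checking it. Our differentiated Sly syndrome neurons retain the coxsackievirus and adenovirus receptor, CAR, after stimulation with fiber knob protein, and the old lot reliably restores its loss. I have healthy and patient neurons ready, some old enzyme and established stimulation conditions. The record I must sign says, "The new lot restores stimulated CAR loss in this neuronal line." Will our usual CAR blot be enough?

Your usual blot is enough. A second receptor becomes necessary when you want to speak about degradation broadly, or to dismiss a treatment because one normally degraded reporter did not respond. Storage defects can affect some cargo and spare the rest. Your record names only CAR, and you are testing the very neurons in which it persists.

Set up healthy neurons, untreated patient neurons and patient neurons given each lot at the same dose for the same duration. Bind fiber knob at 4°C under your established conditions, switch to ligand-free medium at 37°C, and harvest at baseline and your usual later times. Blot for CAR and actin, then calculate percent remaining as 100 × (CAR/actin at time t) ÷ (CAR/actin at baseline).

Decide beforehand how closely the lots must agree, using your normal variation between runs. Check that healthy cells lose CAR, untreated patient cells retain it and the old lot still works. If the new lot meets your margin in independent cultures, sign the record as worded.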